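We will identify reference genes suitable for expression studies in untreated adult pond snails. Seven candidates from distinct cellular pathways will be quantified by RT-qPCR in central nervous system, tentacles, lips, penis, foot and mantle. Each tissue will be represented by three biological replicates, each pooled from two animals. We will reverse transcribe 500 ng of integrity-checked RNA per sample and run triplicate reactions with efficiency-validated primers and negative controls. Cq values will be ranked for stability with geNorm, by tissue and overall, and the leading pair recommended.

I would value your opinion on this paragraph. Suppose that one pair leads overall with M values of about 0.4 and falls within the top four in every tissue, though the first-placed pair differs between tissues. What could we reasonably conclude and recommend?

Let's follow a transcript from snail to score. Pooling two animals smooths individual variation, so our stability estimate describes pools. Extraction then leaves some RNA behind, and reverse transcription copies only part of the rest, perhaps differently in mucus-rich foot and in nervous tissue. But geNorm works on ratios between genes within a sample, so shared losses cancel. We would need a loss specific to both gene and tissue, of a few tenths of a cycle or more, to reshuffle the ranking. With intact RNA and validated primers, we have little reason to expect that, and it would usually worsen M.

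At the last step, Cq values become a ranking, and we should ask whether another algorithm would choose differently. Because geNorm rewards genes that move together, a co-regulated pair could win undeservedly. Our candidates come from distinct pathways, though, and an M of about 0.4 means the pair's ratio varies by only roughly 1.3-fold, as a standard deviation, across very different tissues. To mislead us, both would have to undergo substantial, closely matched regulation. NormFinder might swap near neighbours, but is unlikely to reveal that this pair is unsuitable.

What about the different winners in individual tissues? With three pools per tissue, small differences among good candidates easily change the order. Being in the top four of seven is modest evidence alone, but it fits the good overall score.

We can therefore recommend the geometric mean of the overall leading pair for normalising expression within and across these six tissues in untreated adults. We should report the tissue-specific pairs as options for single-tissue work, without claiming they are demonstrably better, and give geNorm's V2/3 value to show whether a third gene adds anything. The paragraph is sound for that aim, while treatments or other life stages would need fresh validation.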